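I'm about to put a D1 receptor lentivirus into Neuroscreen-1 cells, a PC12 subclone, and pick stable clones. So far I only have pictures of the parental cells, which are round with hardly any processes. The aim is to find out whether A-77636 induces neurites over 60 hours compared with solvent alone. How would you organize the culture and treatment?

Keep the receptor blocked with 10 µM haloperidol from transduction through plating, then run the assay in 10 µM reserpine to deplete cellular dopamine. Make the switch one day after plating, washing well so that no blocker competes with A-77636.

Your round parental cells are a poor guide to the baseline. Once they carry D1, even stable clones can extend neurites unaided, apparently through their own dopamine, and mask your effect.

Leave reserpine in drug and solvent wells for all 60 hours, or that growth returns. Report the difference between them in neurite length per cell.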